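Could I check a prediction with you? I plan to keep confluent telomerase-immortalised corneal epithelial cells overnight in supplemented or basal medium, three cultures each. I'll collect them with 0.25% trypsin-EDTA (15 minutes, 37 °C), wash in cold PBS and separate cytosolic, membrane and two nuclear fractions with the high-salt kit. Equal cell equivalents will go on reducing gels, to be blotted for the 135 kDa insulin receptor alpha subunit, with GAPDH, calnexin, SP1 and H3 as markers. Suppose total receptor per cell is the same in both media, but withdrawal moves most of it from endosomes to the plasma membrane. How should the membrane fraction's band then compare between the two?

Your kit's membrane fraction should contain both plasma membrane and endosomes, so moving receptor between them would ordinarily leave the band unchanged. However, the two pools are treated differently during your harvest.

The alpha subunit is entirely extracellular and is sensitive to trypsin. At the surface it faces the enzyme directly, whereas in endosomes it is shielded inside an intact cell. Fifteen minutes in 0.25% trypsin at 37 °C is enough to expect substantial cleavage, particularly once EDTA opens the junctions. Fragments remaining attached through disulphides will separate on your reducing gel, so they won't contribute at 135 kDa. Trafficking during the harvest could blur the difference, but is unlikely to erase it.

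As a rough illustration, if the surface share rises from 30% to 80% and all of that is cleaved, the surviving signal falls from 70% to 20%. Your four markers are intracellular, so they would look fine throughout.

I would therefore expect a markedly weaker 135 kDa membrane band in basal medium, possibly with smaller fragments depending on the epitope, despite equal total receptor. It could easily be mistaken for downregulation. Wash and scrape the cells cold without trypsin, using protease inhibitors, and compare with cells lysed directly in the dish. The bands should then be about equal. To see the redistribution itself, use surface biotinylation or staining of unpermeabilised cells.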